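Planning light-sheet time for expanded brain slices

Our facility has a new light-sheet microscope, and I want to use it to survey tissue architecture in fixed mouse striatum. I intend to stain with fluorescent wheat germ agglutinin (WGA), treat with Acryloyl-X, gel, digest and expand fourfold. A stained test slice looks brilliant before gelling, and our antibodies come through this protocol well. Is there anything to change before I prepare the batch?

Best answer: Change the label. Acryloyl-X anchors amines, and WGA has few lysines, so much of it apparently washes out, whichever microscope you use. Neither initial brightness nor antibody performance predicts what remains. Stain with biotinylated WGA, wash, and bind acrylamide-modified streptavidin before gelling. The streptavidin copolymerizes, keeping the pattern even if WGA leaves. Anchor, gel and digest, wash out the protease, add a biotin-coupled fluorophore, then wash and expand. Results differ between labs, so first compare one such slice with a directly labeled slice and one without WGA.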